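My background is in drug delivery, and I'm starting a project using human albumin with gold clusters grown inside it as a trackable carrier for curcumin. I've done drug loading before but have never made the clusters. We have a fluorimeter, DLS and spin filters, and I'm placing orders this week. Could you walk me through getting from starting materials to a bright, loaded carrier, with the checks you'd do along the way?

Grow the clusters first and load afterwards, because curcumin degrades in alkali. Order high-purity, fatty acid-free HSA, gold(III) chloride trihydrate, NaOH, high-purity curcumin and 10 kDa dialysis tubing.

1. Add 5 mL of 10 mM gold chloride to 5 mL of 50 mg/mL HSA at 37 °C, stirring vigorously. Avoid metal spatulas, which the gold salt attacks.
2. After two minutes, add 0.5 mL of 1 M NaOH, confirm about pH 12, and stir for 12 hours.
3. Dialyze against water, then PBS. Expect a brown solution emitting around 650 nm. If it's dim, check the synthesis pH first. An absorbance band near 520 nm means unwanted nanoparticles.
4. Add curcumin in ethanol dropwise, trying one, two and five per albumin and keeping ethanol below 5%. Stir for two hours in the dark.
5. Pellet undissolved drug, then wash in spin filters. Include a protein-free control, since curcumin sticks to membranes.
6. Extract with ethanol and measure loading near 425 nm against standards, using extracted unloaded carrier as the blank.
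7. Compare DLS and fluorescence before and after loading, looking for roughly 10 nm particles. Excite near 500 nm to limit absorption by curcumin.

If you need a little more signal, try six palmitic acid molecules per albumin, added in ethanol just after synthesis, against an ethanol-only control. Bound fatty acid modestly brightens clusters in defatted bovine albumin, though HSA may differ. Recheck loading, since it may compete with curcumin.

Alkaline synthesis can alter albumin's binding sites, so load native HSA alongside. If it does much better, blend it with labelled HSA and make desolvated nanoparticles, provided a larger carrier suits you.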